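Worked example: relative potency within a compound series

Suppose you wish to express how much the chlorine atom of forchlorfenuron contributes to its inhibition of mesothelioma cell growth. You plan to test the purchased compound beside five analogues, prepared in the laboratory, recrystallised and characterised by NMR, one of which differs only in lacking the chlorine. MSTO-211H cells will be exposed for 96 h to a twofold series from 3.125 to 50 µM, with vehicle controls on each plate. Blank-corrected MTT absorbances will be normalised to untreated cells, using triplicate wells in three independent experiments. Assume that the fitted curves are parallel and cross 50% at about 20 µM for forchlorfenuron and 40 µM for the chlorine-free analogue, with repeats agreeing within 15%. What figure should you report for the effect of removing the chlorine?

Begin by checking that a single ratio can describe the difference. The curves are parallel, so their horizontal separation is the same across response levels. Both midpoints lie within the tested range, with the analogue's falling between the 25 and 50 µM doses. The ratio of IC50 values is therefore 40/20 = 2.

One compound was bought and the other made in the laboratory, so you might ask whether impurities could explain the gap. For inert material to double the apparent IC50, it would have to make up about half the weighed analogue. That is implausible for a recrystallised sample characterised by NMR, and a few percent of solvent or starting material would shift the value by only a few percent. A toxic contaminant at 1% would be present at roughly 0.4 µM at the analogue's midpoint, so it would need to be tens of times more potent than the compounds themselves to matter. Nothing here suggests one, and it would make the analogue look stronger, so it could not create the observed loss of potency. The difference in source does not change the calculation.

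Next, compare the effect with the scatter. Even taking 15% errors in opposite directions gives ratios of 34/23 and 46/17, or roughly 1.5 to 2.7. These are pessimistic bounds, and both remain above 1. For a formal confidence interval, calculate the log ratio within each of the three independent experiments and use those three values.

On a logarithmic scale, pIC50 falls from 4.70 to 4.40, a difference of 0.30.

Report that removing the chlorine reduces potency about twofold in the 96 h MSTO-211H MTT assay, raising the IC50 from about 20 to 40 µM and giving the analogue a relative potency of 0.5.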